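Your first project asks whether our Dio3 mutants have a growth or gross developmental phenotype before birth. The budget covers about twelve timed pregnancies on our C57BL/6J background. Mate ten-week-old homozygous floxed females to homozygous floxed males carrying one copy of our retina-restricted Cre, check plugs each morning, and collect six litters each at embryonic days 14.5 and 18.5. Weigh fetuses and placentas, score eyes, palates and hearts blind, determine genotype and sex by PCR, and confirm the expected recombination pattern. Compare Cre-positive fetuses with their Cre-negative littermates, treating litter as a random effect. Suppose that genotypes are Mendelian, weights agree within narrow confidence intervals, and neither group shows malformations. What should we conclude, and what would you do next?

A normal result is what I would expect from deleting Dio3 only in the retina. The placenta and other fetal tissues should still inactivate thyroid hormone, and any excess escaping from two small retinas is unlikely to alter growth, palate closure or heart formation. Mendelian ratios argue against my having missed dead mutants, while narrow intervals with litter accounted for make a sizable hidden weight difference unlikely.

I do need to think about what happens to the floxed allele on its way to the fetus. It passes through a father who also carries Cre, and if that driver is active in his germline, sperm could carry a deleted allele whether or not they carry Cre. Because Dio3 is expressed mainly from the paternal copy in the fetus, both groups could then be similarly deficient and agree perfectly. However, the plan already confirms the recombination pattern, and an inherited deletion would show up outside the retina. Provided that check shows deletion confined to Cre-positive retina, I can dismiss both this possibility and a Cre that never worked. The mothers carry no Cre, so their hormone handling should be unaffected by it.

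What remains is the reach of the measurements. An eye can look normal while its cells are receiving too much thyroid hormone. Cones are the likeliest casualties, and changes in their survival or opsin expression may only become clear after birth.

I would conclude that retinal deletion of Dio3 causes no detectable growth or gross developmental phenotype through embryonic day 18.5, recognizing that twelve litters cannot exclude rare malformations and that this says nothing about losing Dio3 throughout the body. I would write up the result with its confidence intervals and close the prenatal project without further pregnancies. Postnatal cone survival and function would be the subject of my next proposal.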